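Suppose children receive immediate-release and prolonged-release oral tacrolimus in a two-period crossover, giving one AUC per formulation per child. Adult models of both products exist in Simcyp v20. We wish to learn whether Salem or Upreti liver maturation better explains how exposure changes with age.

Each AUC equals dose × fa × Fg × Fh / CL, the fractions representing absorption, gut escape and hepatic escape. Writing Fg = Q/(Q + CLgut), with Q an effective flow, shows that high extraction makes AUC nearly proportional to 1/CLgut. Halving gut activity thus almost doubles AUC, mimicking a liver error.

Salem defaults to maturing intestinal CYP3A4 and Upreti to no intestinal ontogeny, so switching moves both terms. Hence compare livers under identical, explicitly entered gut curves: maturing, flat, then Upreti. Upreti throughout may fit best, but support is sparse and conflicting, so check errors against age for each formulation.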